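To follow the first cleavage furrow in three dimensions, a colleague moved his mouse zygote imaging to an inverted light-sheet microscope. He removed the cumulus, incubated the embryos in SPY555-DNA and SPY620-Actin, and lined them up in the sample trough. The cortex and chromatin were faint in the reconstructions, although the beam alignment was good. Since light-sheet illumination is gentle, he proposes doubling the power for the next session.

He should change the preparation before the power. His zygotes met the dyes with the zona pellucida in place, and its removal reportedly gives much stronger staining despite its porosity. A different microscope does nothing to improve labeling, and even a light sheet can deliver enough light to upset mitosis.

He should dip small groups in acid Tyrode's under continuous observation, withdraw them when the coat dissolves, and rinse promptly through several drops of KSOM. Staining then takes 1.5 hours in 500 µL KSOM with SPY555-DNA (1:1,000) and SPY620-Actin (1:2,000), at 37°C under humidified 5% CO₂ and no oil. After a wash into 1:1,500 of each dye, the now sticky embryos can be eased into the trough in that medium and covered with oil.

Illumination must be piloted again on stripped zygotes, with room left for bright condensed chromosomes. He may need less light than before. As the evidence is one laboratory's unquantified observation, intact siblings imaged at the same unsaturated settings are a worthwhile check. Unstained intact and stripped controls will help distinguish acid injury from dye or light damage.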